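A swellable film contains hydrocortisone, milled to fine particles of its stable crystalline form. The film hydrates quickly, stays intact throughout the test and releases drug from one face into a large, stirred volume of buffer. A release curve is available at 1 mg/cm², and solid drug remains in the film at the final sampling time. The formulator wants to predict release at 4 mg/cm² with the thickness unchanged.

Extra loading can suppress release when amorphous particles supersaturate a persistent gel. Stable crystals dissolve only up to their solubility, Cs, so the usual derivation holds.

Let A be drug content per volume, D the diffusivity and h the depleted depth. Released mass per area, Q, follows dQ/dt = D × Cs/h. When A greatly exceeds Cs, Q ≈ A × h. Substituting and integrating gives the Higuchi equation, Q ≈ √(2 × A × D × Cs × t).

Quadrupling the loading should therefore double the released mass and halve the percentage while solid remains.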